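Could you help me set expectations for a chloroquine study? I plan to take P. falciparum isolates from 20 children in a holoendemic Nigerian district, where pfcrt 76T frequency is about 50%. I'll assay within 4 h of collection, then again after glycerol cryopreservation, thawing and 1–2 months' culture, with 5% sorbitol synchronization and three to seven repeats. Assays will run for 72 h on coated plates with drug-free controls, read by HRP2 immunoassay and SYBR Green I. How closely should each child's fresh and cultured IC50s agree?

The main thing to consider is what each blood sample contains. Children in holoendemic areas usually carry several parasite clones. With 76T near 50%, three independently acquired clones would include both alleles roughly 75% of the time. Relatedness and unequal abundance reduce the effective mixing, but many of your fresh IC50s will probably be composites of sensitive and resistant parasites.

Freezing and thawing impose a bottleneck, followed by about 15–30 growth cycles. Even a 10% advantage per cycle shifts a clone ratio roughly 4- to 17-fold, enough to change which one dominates. Since resistant and sensitive clones can differ around tenfold in IC50, that can reverse a child's classification. The fitness cost of resistance may favour sensitive clones, but chance and culture adaptation can push either way.

Fresh samples also contain leukocyte DNA, which raises SYBR Green background, and sometimes residual drug. Washing, leukocyte depletion and your HRP2 readout should keep these effects smaller than clone replacement.

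Expect only weak to moderate agreement child by child. Single-clone or uniformly susceptible or resistant infections may agree within roughly twofold, while a substantial share of mixed ones will shift severalfold, even if the cultured repeats are tight and group averages look similar. Type msp1 and msp2 and quantify K76 versus 76T at collection and at each cultured assay. Use the fresh IC50 to describe the child's circulating infection, and the later one to describe the line that grew out.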